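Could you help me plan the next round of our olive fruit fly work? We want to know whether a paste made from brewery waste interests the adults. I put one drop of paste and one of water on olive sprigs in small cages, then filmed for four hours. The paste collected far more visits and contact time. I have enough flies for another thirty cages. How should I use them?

Counts like yours arise when flies investigate a moist, visible lump as well as when they respond to its ingredients. Water can set the baseline too low, because even plain agar may hold flies about as well as bait.

Divide your cages between paste versus agar and agar versus water, randomising sides. Use additive-free agar drops that match the paste's volume and stay raised for four hours. Compare visits and contact time within cages, analysing each pairing separately. The first tests what the paste adds. The second checks whether olive flies respond to the blank itself, since the evidence comes from another species.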